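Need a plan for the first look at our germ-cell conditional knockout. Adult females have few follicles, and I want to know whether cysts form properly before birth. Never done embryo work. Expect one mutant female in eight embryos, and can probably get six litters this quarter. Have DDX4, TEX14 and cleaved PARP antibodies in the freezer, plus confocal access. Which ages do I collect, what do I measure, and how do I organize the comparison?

I'd put all six litters into E15.5 initially, when cysts have formed and little breakdown has begun. You can expect only about six mutant females, too few to spread across ages. If the first three or four give a clear answer, move the remaining litters to E13.5 if abnormal, or E18.5 to birth if normal. First check when your Cre acts: Ddx4-Cre starts around E15, and Gdf9-Cre and Zp3-Cre after birth, all too late to test cyst formation.

Call noon on plug day E0.5, and practice on a spare wild-type litter. Testes have stripes of cords and ovaries don't. Keep each embryo separate, with tail tissue for genotype and sex PCR. Fix ovaries in 4% PFA for one to two hours at 4°C.

Stain one ovary whole for DDX4 and TEX14, clear it, and image at 63x with 0.3 µm steps. Measure bridges per germ cell, cluster size and the fraction of isolated cells. Section the other for DDX4 and cleaved PARP to score germ cell number and death. Check antibody host species beforehand. TEX14 should label most normal bridges by E15.5 but can miss immature ones, so if mutants score low or you move to E13.5, count bridges with RACGAP1 and score TEX14 separately as maturity.

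Compare with female littermates, ideally Cre-positive heterozygotes, stained together and scored blind. Count about 200 cells per animal, treating each embryo as one replicate. Clusters aren't necessarily connected cysts, so give the bridge counts more weight.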